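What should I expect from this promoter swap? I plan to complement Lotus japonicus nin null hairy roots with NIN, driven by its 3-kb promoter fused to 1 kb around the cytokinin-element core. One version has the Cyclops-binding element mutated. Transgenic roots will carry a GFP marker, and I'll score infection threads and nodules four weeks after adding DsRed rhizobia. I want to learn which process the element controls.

Best answer: Most people would worry about untransformed roots muddying the counts, but your GFP marker lets you exclude those.

I'd look at how little of the enhancer you are keeping. A regulatory region cut down until it only just works can still rescue a mutant, yet have nothing to spare when a second site is damaged. That site then seems responsible for more than it really is. The discarded flanks may supply extra binding sites or helpful spacing, though nobody has settled the reason.

Your 1-kb piece is such a region. With the promoter intact, expect infection threads in most root systems, which looks reassuring, but infected nodules in fewer than half. With the Cyclops-binding element mutated, expect to lose both threads and nodules. You would conclude that building a nodule requires the element, and you would be wrong.

With a longer enhancer, the same mutation still removes root hair infection threads, but nodules form. So amplify about 5 kb, made up of the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream, and build both versions on that. The intact one should give infected nodules in around nine root systems out of ten. Score each process separately, count total nodules as well as red ones, and section some to confirm that those without fluorescence are uninfected.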